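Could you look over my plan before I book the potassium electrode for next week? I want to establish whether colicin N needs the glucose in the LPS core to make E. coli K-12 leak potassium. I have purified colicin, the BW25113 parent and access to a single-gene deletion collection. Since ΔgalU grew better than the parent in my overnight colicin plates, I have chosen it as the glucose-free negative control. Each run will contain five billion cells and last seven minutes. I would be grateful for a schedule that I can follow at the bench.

Make ΔwaaF your negative control, add ΔwaaG to test the glucose, and confirm on the electrode that both stay flat before you collect the main data. Keep ΔgalU as a test strain, and expect it to release potassium nearly as fast as the parent.

The difference lies in what the enzymes do. WaaF adds the second heptose and WaaG adds the first glucose, so losing either stops the core short. GalU only provides the precursor, and a block in supply can leak. Among roughly a million LPS molecules per cell, a tiny glucose-bearing fraction could easily outnumber your colicin. This is the likely explanation, but only measuring the LPS can establish it. Better overnight growth does not promise a flat trace.

**On the first day, prepare and pilot.** Label any further mutants as backbone transferase, branch or supply deletions, and assume that the last two kinds may respond. Wash mid-log cells and put five billion in 6 ml at 37°C. Keep salt low, as 300 mM NaCl blocks colicin N binding to LPS in vitro. For 100 molecules per cell, add 100 × (5 × 10⁹) ÷ (6.022 × 10²³) moles, or 0.83 pmol. Try every strain for the full seven minutes.

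**On three further days, use fresh cultures.** Give the cells about five minutes to take potassium back up. Once the baseline has been steady for a minute, add colicin and log readings every five seconds. Record an untreated trace for each strain too.

**Then analyse the traces.** Set each to zero at addition, remove untreated drift, and express corrected initial slopes as fractions of the parent's. Only a strain indistinguishable from its untreated control is a non-responder.

If ΔgalU responds, compare it with ΔwaaG and inspect its LPS before dismissing glucose. Do not read a flat ΔwaaG trace as full resistance, because treated cultures can stall for hours. Pilot again if you change the dose or duration.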